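Dear colleague,

Non-infectious virus particles lacking their envelope protein can cling to lactobacilli better than complete ones, probably because other glycoproteins catch on bacterial sugar-binding proteins. Someone who uses them as the blank for bacteria engineered to capture that envelope protein will subtract too much and undervalue the capture.

Surface testers face something similar. They judge an antiviral coating against uncoated steel, yet a day's wet contact with steel can itself sharply reduce recoverable virus. The coating looks useless, although the same steel can be a fair control in a brief drying test.

Each blank contributes to the very outcome being measured, which brings me to your proposal.

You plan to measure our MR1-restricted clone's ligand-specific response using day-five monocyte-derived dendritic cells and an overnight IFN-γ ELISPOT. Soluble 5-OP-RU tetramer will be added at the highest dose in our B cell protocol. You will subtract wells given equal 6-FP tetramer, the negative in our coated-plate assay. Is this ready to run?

Your only reference earned its reputation under other conditions, and if it becomes active here, you will subtract away real response. Like the stripped particle, the 6-FP tetramer retains nearly everything in the test reagent. Like the steel, it is changing formats. You could end up judging the clone poorly responsive.

Indeed, plate-silent MR1/6-FP can activate a clone when dendritic cells receive high concentrations. Only one clone supports this, and the mechanism is unknown, so you must locate the onset yourself.

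Before running, add wells containing both cell types and no tetramer. Dilute both reagents in parallel to well below 0.1 pM, and inspect the top of the control curve for a rise. Then choose a clear, unsaturated 5-OP-RU dose at which 6-FP matches those untreated wells.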